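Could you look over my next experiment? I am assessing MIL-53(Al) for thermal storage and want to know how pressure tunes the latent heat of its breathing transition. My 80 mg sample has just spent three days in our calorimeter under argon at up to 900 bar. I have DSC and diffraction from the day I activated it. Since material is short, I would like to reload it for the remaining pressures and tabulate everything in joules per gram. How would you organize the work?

Before reloading, treat that sample as a new material. Argon can enter its pores, and a penetrating gas can change a flexible framework lastingly within hours, well short of published collapse pressures. Transitions can move tens of kelvin while much of the mass goes inactive, partly as a dense polymorph. Your table could mistake that history for a pressure effect. The evidence comes from ZIF-4 with nitrogen, so your pairing needs checking.

First, repeat the ambient DSC over a broad range, looking for a faint, displaced peak.

Next, run quantitative diffraction above and below the transition. Subtract the mass fractions of any dense phase and any untransformed framework from one to get f. Tabulate both heat per total gram, which governs storage capacity, and that value divided by f.

Then hold small fresh portions at 900 bar for increasing times, rescanning at ambient pressure until the results plateau. If nothing changes, pool your data. Otherwise, keep the runs made after the plateau, pair them with the recovered sample's DSC, and fit the temperature–pressure slope using only pressurized points.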